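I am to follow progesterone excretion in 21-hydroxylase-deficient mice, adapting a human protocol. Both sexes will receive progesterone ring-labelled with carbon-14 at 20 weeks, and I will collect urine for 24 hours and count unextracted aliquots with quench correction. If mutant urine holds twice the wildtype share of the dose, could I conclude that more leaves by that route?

I am borrowing a readout from another species. Species process the same compound differently, so an assay that selects one expected product can overlook the real output. That matters for GC-MS in these mice, where the demonstrated marker for both sexes is tetrahydroprogesterone with three extra hydroxyls, more than human metabolism predicts. Tetrahydrocorticosterone serves only in females.

But my measurement selects no product. Hydroxylation leaves the ring carbons in place, and with no extraction, polar metabolites stay in the vial. However heavily the mice modify the tracer, it still counts. I could conclude that mutants pass more of the dose into urine within 24 hours, and I will count the aliquots as planned.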